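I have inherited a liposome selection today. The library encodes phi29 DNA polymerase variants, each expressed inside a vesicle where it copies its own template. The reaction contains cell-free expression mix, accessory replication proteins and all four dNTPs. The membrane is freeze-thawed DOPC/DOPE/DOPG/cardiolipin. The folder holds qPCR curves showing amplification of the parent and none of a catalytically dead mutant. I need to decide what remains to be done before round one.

A hasty verdict would reject this membrane as too leaky and spend a week fixing a problem this selection does not have.

When would that worry be justified? If the encoded enzyme made a nucleotide needed for replication, the product could reach other vesicles despite its charge and rescue dead variants. I would then start with about 30 mol% cholesterol and compare separately prepared active and inactive liposomes, alone and mixed.

Here, though, every vesicle already gets all four dNTPs. What distinguishes a winner is its polymerase, a large protein that stays inside. A dead mutant gains nothing from a neighbor's nucleotides. I will keep the existing lipids.

That leaves the ordinary risk of two templates sharing a vesicle. I will premix parent and mutant DNA, encapsulate at low occupancy, add DNase outside and measure each by specific qPCR. Amplification is E^(Ct_start − Ct_end), with E the per-cycle factor, and enrichment is the parent's amplification divided by the mutant's. If that is poor, I will load less DNA. Otherwise, round one can begin.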